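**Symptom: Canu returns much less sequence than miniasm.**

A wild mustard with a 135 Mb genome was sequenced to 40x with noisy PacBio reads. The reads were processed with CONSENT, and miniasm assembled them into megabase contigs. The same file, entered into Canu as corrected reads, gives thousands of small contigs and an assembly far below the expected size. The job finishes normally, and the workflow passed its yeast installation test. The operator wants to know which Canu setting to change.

**Fix:** Rerun Canu from the raw subreads, with its own correction enabled, before changing any thresholds:

`canu -p mustard -d from_raw genomeSize=135m -pacbio subreads.fastq.gz`

**Likely cause:** Reads corrected by CONSENT can suit miniasm yet fail in Canu. At this genome size, the substitution can lower NGA50 roughly ten- to thirtyfold and lose about a third of the assembly. Genomes as small as yeast can hide this. Residual errors may trip Canu's stricter filters, but that explanation and the benefit of loosening them are both untested. Evidence from real reads is thin, so let the rerun confirm the diagnosis.

**Verify:** Compare total length and length in contigs over 50 kb with 135 Mb. Both should approach it. With a reference, also check NGA50 and misassemblies.

**Before choosing a draft:** Run miniasm on raw reads and polish the contigs, since prior correction can fragment its assemblies too. Compare the complete pipelines for contiguity and base accuracy. Even full Canu may finish behind miniasm.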